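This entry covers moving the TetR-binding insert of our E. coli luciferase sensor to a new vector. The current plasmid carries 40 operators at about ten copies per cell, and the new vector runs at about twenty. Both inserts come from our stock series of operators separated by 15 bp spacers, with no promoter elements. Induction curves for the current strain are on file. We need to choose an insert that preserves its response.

Copying all 40 operators across would double the sites per cell and raise leak.

1. Compare site context, because bare operators sequester TetR better than those inside promoters, making counts misleading across designs. Both inserts here are bare and equally spaced, so ordinary counting applies.
2. Multiply operators by plasmid copies, since TetR encounters the whole pool. The current 400 sites call for 20 operators in the new vector.
3. Confirm with the usual titration, including each empty vector, because backbones can alter output and growth.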